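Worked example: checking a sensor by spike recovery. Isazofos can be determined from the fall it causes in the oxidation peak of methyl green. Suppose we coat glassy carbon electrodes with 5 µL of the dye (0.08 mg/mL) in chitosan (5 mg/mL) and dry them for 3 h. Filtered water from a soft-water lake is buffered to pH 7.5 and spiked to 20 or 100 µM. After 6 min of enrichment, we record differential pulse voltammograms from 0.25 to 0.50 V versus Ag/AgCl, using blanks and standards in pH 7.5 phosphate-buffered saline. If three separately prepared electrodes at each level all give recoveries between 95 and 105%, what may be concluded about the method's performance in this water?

The electrode reports how much methyl green remains available for oxidation, so anything that blocks or removes dye could look like isazofos. Calcium, magnesium, potassium or organic matter might do that, but soft water holds roughly tenths of a millimolar of these ions or less, they are not electroactive in this window, and your buffer fixes the pH. Your results also limit the effect: a background equivalent to much more than 1 µM would push the 20 µM recovery out of range. Suppressed sensitivity could cancel a larger background at one level, but hardly at both 20 and 100 µM.

Dye leaching during the 6 min enrichment would also lower the peak. However, your blanks and standards undergo the same soak. If leaching were the whole signal and isazofos did nothing, both spikes would read alike, and you could not recover a fivefold difference. Substantially different leaching in lake water and saline would likewise have spoiled the recoveries.

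You may conclude that the method recovers isazofos to within about 5% at 20 and 100 µM in this filtered, buffered water, consistently across separately prepared electrodes, and that calibration in PBS is adequate there. Unspiked water should read close to the blank. These levels are about 6 and 31 mg/L, so the result does not establish performance at trace environmental concentrations or selectivity against other pesticides.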